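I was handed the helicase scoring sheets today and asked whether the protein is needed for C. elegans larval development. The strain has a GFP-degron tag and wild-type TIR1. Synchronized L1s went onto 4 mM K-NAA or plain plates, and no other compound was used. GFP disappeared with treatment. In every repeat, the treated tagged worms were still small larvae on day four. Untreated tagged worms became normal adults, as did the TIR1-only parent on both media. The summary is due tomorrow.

The treated worms were still larvae on day four, so I am looking at a positive result. That determines how much more work this needs.

Using a single auxin would worry me if the animals had grown up, or shown only a faint defect, and someone wanted to call the helicase unnecessary. IAA and K-NAA can produce different outcomes even when GFP vanishes on both, so I would then retest with 4 mM IAA and an ethanol control. Here there is no negative that could be false. Even perfectly normal growth on IAA would leave this arrest standing.

What remains is the ordinary check of the controls. The parent matures on K-NAA, which rules out general toxicity at this dose. The tagged strain matures on plain plates, so the tag alone is not stopping it. The effect repeats, and scoring ran long enough to distinguish arrest from delay.

I won't request more plates. I'll tabulate percent arrest and stage from the sheets, state the compound and concentration, and report that the helicase is required for larval development.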